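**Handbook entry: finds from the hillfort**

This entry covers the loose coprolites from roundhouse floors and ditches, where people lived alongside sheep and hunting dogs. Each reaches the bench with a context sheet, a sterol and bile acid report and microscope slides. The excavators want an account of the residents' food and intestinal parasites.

1. Submit every lipid-classified "human" specimen for host DNA, even if it looks typical. Clean human profiles can accompany plentiful dog DNA, at an unknown frequency.
2. Take about 0.25 g from the centre to limit surface contamination.
3. Release DNA by bead beating for 15 minutes and digesting with proteinase K overnight at 35°C.
4. Clear inhibitors by centrifuging in binding buffer for 6–24 hours at 4°C, then purify on silica.
5. Collect 2–4 million shotgun reads, because host DNA is scarce.
6. Deduplicate reads of at least 24 bases. Assign them by lowest common ancestor against broad references, including dog, human and livestock, so shared sequences do not mislead.
7. Record both host counts and dog/(dog + human). Compare with blanks, sediment and known specimens, since no validated cutoff exists.
8. Confirm short fragments and terminal C-to-T damage to screen out modern DNA. Consider eaten dog meat too.
9. Attribute specimens only when lipids and DNA agree. Log dog-dominated conflicts as possibly canine and failures as unconfirmed, keeping both out of human totals so residents are not credited with dogs' meals or worms.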